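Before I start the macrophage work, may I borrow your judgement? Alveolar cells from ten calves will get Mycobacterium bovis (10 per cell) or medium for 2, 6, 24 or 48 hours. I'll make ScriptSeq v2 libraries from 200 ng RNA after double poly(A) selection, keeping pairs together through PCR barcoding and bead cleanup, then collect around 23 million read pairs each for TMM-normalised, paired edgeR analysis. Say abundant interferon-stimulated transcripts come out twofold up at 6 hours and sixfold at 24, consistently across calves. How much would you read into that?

My first thought is whether normalisation could manufacture this pattern. Infected macrophages induce some very abundant transcripts, and TMM assumes that most genes are unchanged or that changes are reasonably balanced. By 24 hours that may be imperfect, but trimming removes the extreme responders, and I'd expect any remaining bias to be roughly tens of percent. It could nudge the twofold figure, but it would hardly produce sixfold, and it would shift unrelated genes too.

Next I wonder about the libraries. Double poly(A) selection and PCR can reduce complexity and favour certain sequences, but abundant transcripts from 200 ng of RNA should be well sampled at 23 million read pairs. Sequence biases largely cancel when the same gene is compared within a pair processed together. Any small leakage between paired libraries would tend to shrink the difference.

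I also ask whether the controls could be moving, since alveolar cells change as they settle into culture. Time-matched medium controls account for the shared drift, though a falling control baseline could enlarge the later ratio. I'd look at the normalised counts in each arm over time, but induction is much the likelier explanation. Mycobacteria with a working ESX-1 system, including virulent M. bovis, trigger cytosolic DNA sensing and interferon beta production, and secreted interferon then amplifies the response over just this sort of interval.

So I'd read it as a real, reproducible interferon-stimulated response to M. bovis, present by 6 hours and considerably stronger by 24, with the fold changes approximately right. I'd support the increase by testing the treatment-by-time interaction in edgeR. Type I interferon is the likeliest driver, although these transcripts alone don't identify the interferon, separate infected cells from bystanders, or show whether the response helps the host. I'd go ahead as planned.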